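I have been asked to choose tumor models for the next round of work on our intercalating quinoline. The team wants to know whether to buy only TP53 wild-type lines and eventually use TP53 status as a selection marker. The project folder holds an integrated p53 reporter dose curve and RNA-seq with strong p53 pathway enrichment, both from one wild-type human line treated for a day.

Restricting the panel assumes that p53 drives this response, and nothing here tests that. Intercalators that destabilize nucleosomes can fire an integrated reporter without p53, and at least one induces the endogenous genes as well. My two datasets could share that cause. Even p53 accumulation on a blot would not settle it.

Above all, I need reporter and transcript measurements in matched wild-type and knockout cells. I will pool knockout clones and verify protein loss after drug treatment, since resting p53 is scarce. Dominant-negative p53 will give me an independent check.

Etoposide should activate only the wild-type reporter, because it damages DNA without stripping histones. CBL0137, my chromatin-damage control, should activate both. Doxorubicin does both kinds of damage, so it cannot separate them.

I will space doses closely, since a response can peak within about a threefold range, and use ethynyl uridine incorporation to watch global transcription.

After normalizing to cell number, I will calculate treated divided by vehicle and treated minus vehicle for each genotype. Knockout can lower the reporter baseline by hundreds of times, so similar ratios could hide very different outputs. Knockout readings must also clear background.

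If knockout abolishes induction, I will call it p53-dependent. If induction persists, there is an independent component, though p53 may still contribute in wild-type cells. I would then look for histone loss from chromatin, FACT moving into the chromatin pellet, or a fading micrococcal nuclease ladder. Parallel comet assays, γH2AX and p53 serine 15 phosphorylation should stay near baseline if only chromatin is damaged.

The evidence comes from a few compounds and human lines, and other labs' findings are mixed, so I need to check our own system. Meanwhile, I will report increased reporter activity and transcripts with p53 dependence untested, and keep TP53-deficient models on the order.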